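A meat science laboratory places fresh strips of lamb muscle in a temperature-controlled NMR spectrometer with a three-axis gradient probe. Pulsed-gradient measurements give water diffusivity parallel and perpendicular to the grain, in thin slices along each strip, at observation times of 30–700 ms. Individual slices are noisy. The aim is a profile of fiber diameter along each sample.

Water starts with diffusivity D0, and membranes progressively slow its transverse motion. The random permeable barrier model writes this as D(t) = D0·f(t/τ, ζ), with time scale τ and membrane density ζ.

Substituting parallel diffusivity probably overstates D0, making D(t)/D0 too small. Hence τ falls, ζ rises, and diameter, 2√(D0·τ)/ζ, shrinks while remaining believable.

Therefore, fit each strip's averaged transverse curve freely. Divide D0 by mean parallel diffusivity beyond 50 ms, pooling this ratio across strips. Fit slices with D0 fixed at that ratio times the strip's parallel mean, keeping τ near the whole-strip estimates.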